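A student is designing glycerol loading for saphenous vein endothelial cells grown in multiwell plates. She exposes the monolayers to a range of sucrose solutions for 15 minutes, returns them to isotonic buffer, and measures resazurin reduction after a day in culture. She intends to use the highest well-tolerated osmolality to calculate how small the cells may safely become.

Question 1. Why is the customary sucrose-only test insufficient?

It attributes all injury to volume, although sucrose can damage attached endothelium more than NaCl at identical nominal osmolality.

Question 2. What should she do instead?

She should run parallel sucrose and NaCl series, matching buffer, measured osmolality, timing and washes. Published findings differ, so she must check the gap's size and direction herself.

Question 3. Which curve sets her limit?

The more damaging one does. She should choose an osmolality before it drops, then divide isotonic osmolality by that value to obtain the minimum relative osmotically active volume.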